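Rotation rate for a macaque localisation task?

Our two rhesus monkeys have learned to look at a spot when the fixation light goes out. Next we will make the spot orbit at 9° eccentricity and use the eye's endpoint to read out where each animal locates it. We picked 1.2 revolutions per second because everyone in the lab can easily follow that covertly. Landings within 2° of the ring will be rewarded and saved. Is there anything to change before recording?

You could end up reporting that monkeys see the spot closer to the centre than it is. In humans, saccades to orbiting targets fall short at easily tracked speeds, apparently because of how the movement is programmed. Your spot travels at 2π × 9 × 1.2, or 68°/s, where a person would lose about a third of the amplitude. Your window would discard those typical landings and save a misleadingly accurate remainder.

Base the rate on gain, the ratio of saccade amplitude to ring radius. For a minimum gain g, the speed limit is −100 ln[(g − 0.39)/0.56] degrees per second. Accepting 0.85 allows about 20°/s, and dividing by your ring's circumference gives 0.35 rev/s. A wider ring needs a proportionally lower rate.

These are human starting values, so measure each monkey's own curve. Mix stationary spots with speeds on either side of 20°/s, blank the spot at saccade onset to limit adaptation, loosen the reward window and save the short saccades. Include a second radius, because it is not settled that linear speed alone governs the loss.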